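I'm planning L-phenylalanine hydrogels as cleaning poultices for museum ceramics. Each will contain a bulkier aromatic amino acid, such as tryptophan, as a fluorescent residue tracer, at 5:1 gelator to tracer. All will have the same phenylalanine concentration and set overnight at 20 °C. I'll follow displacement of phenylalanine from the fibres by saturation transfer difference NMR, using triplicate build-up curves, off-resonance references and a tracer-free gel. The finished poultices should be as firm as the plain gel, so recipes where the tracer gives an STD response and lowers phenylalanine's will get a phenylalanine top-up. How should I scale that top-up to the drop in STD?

Scaling a top-up this way requires the STD drop to measure phenylalanine lost from the fibres, and that loss to predict firmness. Consider first where the signal arises. Phenylalanine held in rigid fibres is too broad to appear in a solution spectrum. STD is detected on dissolved molecules that have picked up saturation at a fibre and returned to solution before relaxing. Its size depends on accessible surface, exchange rate and the size of the dissolved pool.

Displacement could therefore lower the response, but so could tryptophan occupying surface sites on an intact fibre. Thicker bundles would also lower it by exposing less surface, as would co-assembly that slows phenylalanine exchange. Each can accompany a tracer STD response, which establishes only transient contact with the network. The same pair of observations could thus come from a gel that is softer, unchanged or firmer.

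The controls do not separate these cases. Off-resonance spectra provide the reference intensity, triplicates establish precision, and the plain gel shows that the tracer caused the change. Initial build-up slopes reduce relaxation bias but still depend on exchange and surface area. Nor does the 5:1 ratio make a surface effect negligible, since only a small share of the phenylalanine lies at fibre surfaces and there may be ample tracer to cover them.

Even a true loss of fibre mass would have no fixed conversion to stiffness, which also depends on fibre thickness and connectivity. An unnecessary top-up could meanwhile make the poultice less conformable and leave more residue in porous ceramic.

The top-up should therefore not be scaled to STD, as this risks correcting a weakness that does not exist. Instead, compare each recipe's storage modulus with the plain gel's after the same overnight set at 20 °C. For those that are actually softer, add phenylalanine in a short concentration series, holding the 5:1 ratio, until the moduli match.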